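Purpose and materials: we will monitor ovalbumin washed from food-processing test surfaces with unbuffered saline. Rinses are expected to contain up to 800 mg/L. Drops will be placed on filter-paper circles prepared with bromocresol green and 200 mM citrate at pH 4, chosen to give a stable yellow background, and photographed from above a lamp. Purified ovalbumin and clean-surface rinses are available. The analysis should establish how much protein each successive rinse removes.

The proposed circles carry a strong, acidic buffer, although the rinses have almost no buffering to overcome. Both choices may cost sensitivity. Keeping the dye below its pKa makes sense in solution, but a rewetted paper spot need not have the stock buffer's pH. The cause is unsettled, yet buffer about one unit higher can give a two- to threefold steeper calibration. Concentrated citrate can also flatten or bend the response.

1. The starting formulation will be 2.5 mM bromocresol green in 10 mM citrate at pH 5, with matching circles prepared at pH 4 and 6.

2. Ovalbumin standards from 0 to 1000 mg/L will be run in triplicate on all three in one session, because slopes can drift substantially between sessions. The red channel will be read after 15 minutes with fixed camera settings.

3. For each pH we will record slope, linear range and detection limit, defined as 3.3 times the intercept's standard deviation divided by the slope magnitude. We will choose the steepest response that covers the required range with an adequate detection limit. A green-tinted blank will not disqualify it. A steep line at pH 6 may hold over only a narrow interval.

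4. At the chosen pH we will compare 10, 25 and 50 mM citrate, repeating the pH comparison if the strength changes greatly.

5. Standards in saline will be compared with standards in clean-surface rinse, since buffered cleaning residues could override the dried citrate and mimic protein. Any mismatch will prompt stronger buffer or lower pH, and spiked rinses will confirm accuracy.

6. Protein removed will be calculated as concentration multiplied by rinse volume, using same-day standards.

The starting values rest on limited work with bovine albumin. Ovalbumin may bind the dye differently, so these calibrations must establish both the best pH and whether sensitivity is sufficient.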